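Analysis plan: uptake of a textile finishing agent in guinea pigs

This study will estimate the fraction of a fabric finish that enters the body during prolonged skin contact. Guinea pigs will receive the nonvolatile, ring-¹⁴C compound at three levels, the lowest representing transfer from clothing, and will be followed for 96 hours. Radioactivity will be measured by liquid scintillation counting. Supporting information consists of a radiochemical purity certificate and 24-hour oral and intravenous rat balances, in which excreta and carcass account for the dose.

All supporting balances come from another species, other routes and a shorter period. They cannot show that guinea pigs will exhale no label, and neither can low volatility or the label's position. Any uncollected ¹⁴CO₂ would bias absorption downward. In mice, exhalation can account for around a quarter of uptake from a low dermal dose despite being negligible in rats, and even oral data from mice can understate it. That estimate has a narrow basis and will not serve as a correction factor. Exhalation will instead be measured at all three levels.

1. Each animal will occupy a sealed, flow-through glass metabolism chamber that separates urine from feces. A cover will prevent grooming of the treated area.
2. Outgoing air will pass through paired isopropanol traps for organic volatiles and then paired 1 N NaOH traps for CO₂, all held on ice.
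3. Solutions will be replaced at 4, 8, 12 and 24 hours and every day until termination. Each will be counted separately. Breakthrough into the second of a pair will trigger more frequent replacement.
4. Absorption will be the summed activity in urine, cage rinse, feces, gut contents, tissues, remaining carcass, CO₂ and exhaled volatiles, divided by applied activity. Washed dose-site skin will be tabulated separately as potentially absorbable.
5. The recovery target will be 90–110%. Missing activity will also be compared with absorbed activity, since unabsorbed finish may dominate the total.
6. A dosed chamber without an animal will test for evaporation. Barium carbonate precipitation will confirm CO₂, and the trapped percentage will be compared with the certified impurity level.

If an animal lacks air samples and its recovery is incomplete, its result will be reported as a lower bound. No value will be imputed from other species, other routes or the recovery deficit. Later studies may omit trapping only after a full-length run under matching conditions shows negligible exhalation.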